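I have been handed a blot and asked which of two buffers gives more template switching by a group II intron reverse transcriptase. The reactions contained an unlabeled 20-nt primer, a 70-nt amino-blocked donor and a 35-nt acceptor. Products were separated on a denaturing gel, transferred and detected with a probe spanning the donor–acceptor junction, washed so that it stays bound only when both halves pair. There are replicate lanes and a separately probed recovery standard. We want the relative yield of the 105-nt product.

Could anything else contribute to this signal? That is a concern when the label is on the primer, because every extension product then shows up. The enzyme can enter a second donor internally or at its blocked end, and free primer may initiate at template ends. Such products can migrate at the expected switched length, so the bands need sequencing to establish their acceptor-containing share.

Here, though, the signal comes from a probe that requires donor copy joined to acceptor copy. A donor-only product could sit at exactly 105 nt and remain invisible. Primer that started directly on the acceptor would also lack the junction. The detection already establishes identity, so I can use ordinary densitometry.

I will choose an unsaturated exposure, draw equal boxes around the 105-nt bands and subtract local background. Then I will divide each value by its lane's recovery standard, average the replicates and take the ratio between buffers. I will report that ratio, with its uncertainty, as the relative yield of the switched product.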